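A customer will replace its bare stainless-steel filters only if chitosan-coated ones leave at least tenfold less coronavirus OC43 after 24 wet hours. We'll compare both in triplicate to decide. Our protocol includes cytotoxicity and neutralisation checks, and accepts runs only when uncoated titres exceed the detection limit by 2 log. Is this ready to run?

Coating residue might upset the assay cells, but your checks cover that. The other feature to consider is a reference with activity of its own, which gets subtracted from the treatment's. Bare plastic, probably by catching bacteria, can similarly obscure a light-activated coating's killing. Steel filter can remove some 4.5 log of OC43 beyond natural decay, so a working coating may score zero.

That misleads only someone asking whether the coating has any activity. Your customer asks whether it beats the existing filter, whose own effect rightly counts, and your acceptance rule leaves room to see a tenfold gain. Run it as written, and recommend replacement if uncoated minus coated log titre reaches 1.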